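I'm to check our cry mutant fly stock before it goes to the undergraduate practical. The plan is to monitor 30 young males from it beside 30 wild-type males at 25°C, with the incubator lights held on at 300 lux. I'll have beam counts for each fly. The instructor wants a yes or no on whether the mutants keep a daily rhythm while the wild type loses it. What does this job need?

Does the choice of 300 lux complicate anything? It would if I were comparing peak times in flies missing both CRY and PDF signaling, where brightness changes the size and sometimes the apparent direction of the shift. But this stock lacks only CRY, and I'm being asked whether a rhythm persists. No phases are being compared, so the one setting will do.

I'll load both groups side by side, give them five days of 12:12 light-dark, and record nine days of constant light. After removing dead flies, I'll plot actograms and run a periodogram on days three to nine for each fly, with one rhythmicity threshold chosen in advance for both groups. Then I'll tabulate the fraction rhythmic in each group and the periods of the rhythmic flies.

If most cry males keep a clear rhythm and the wild-type males largely lose theirs, I'll tell the instructor yes and hand over the stock.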